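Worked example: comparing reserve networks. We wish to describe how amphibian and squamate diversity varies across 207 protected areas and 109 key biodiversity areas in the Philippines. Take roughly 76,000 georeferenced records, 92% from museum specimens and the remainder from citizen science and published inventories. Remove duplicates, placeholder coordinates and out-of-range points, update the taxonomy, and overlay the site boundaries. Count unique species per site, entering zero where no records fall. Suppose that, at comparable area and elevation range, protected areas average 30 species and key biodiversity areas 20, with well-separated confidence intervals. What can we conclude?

Museum records accumulate where collectors go. A site's species count rises steeply with its first specimens and levels off only after repeated surveys across habitats and seasons. The count therefore reflects both what lives there and how hard anyone has looked, and a site without records scores zero however rich its fauna.

Could effort account for a gap of ten species? Even if every record fell inside the 316 sites, the average would be only about 240 per site. Collections cluster at a few well-visited localities and include many specimens of the same species, so most sites will be far from completely inventoried. Nor can we assume that both networks share the shortfall equally, since access, permits and research history can vary with designation. If every surveyed site yielded 30 species, leaving a third of the key biodiversity areas unvisited would alone reduce their mean to 20. Cleaning the records and adjusting for area and elevation do not correct this, and the confidence intervals do not include this bias.

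We can conclude that more species have been recorded per protected area, but we cannot conclude that more species live there. To compare diversity, treat empty sites as unsurveyed, examine records and collecting events per site, and compare adequately sampled sites at equal sample coverage. A gap that persists would support a real difference among those sites, while the poorly known remainder become priorities for fieldwork.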